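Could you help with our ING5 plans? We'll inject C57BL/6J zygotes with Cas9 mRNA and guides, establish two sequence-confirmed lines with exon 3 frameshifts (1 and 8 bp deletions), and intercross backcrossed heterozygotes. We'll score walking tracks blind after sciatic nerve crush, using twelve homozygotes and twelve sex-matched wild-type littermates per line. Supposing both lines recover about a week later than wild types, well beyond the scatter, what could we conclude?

The chain begins with the edited DNA. Cas9 could also cut elsewhere, and shared guides could give both lines the same unwanted target. To explain the result, however, that site would have to be damaged in both founders and keep segregating with Ing5 through backcrossing. Unlinked mutations would be distributed among homozygotes and wild-type littermates alike, so only a closely linked one is a serious candidate. That is unlikely, and sequencing any predicted sites nearby would check it.

Next, the mutant gene is transcribed. An early frameshift should send much of the RNA to nonsense-mediated decay, but some could survive, skip the exon or support a downstream start, leaving partial ING5 protein. Residual function would generally shrink the phenotype, which would matter for a negative result but would not explain a week's delay. A harmful fragment is conceivable, but it would need to accumulate in both lines, and the 1 and 8 bp deletions enter different reading frames, making a shared novel tail impossible. Reduced function is much the likelier explanation, although calling the alleles complete nulls requires RNA and protein evidence.

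Finally, the deficit becomes a footprint. Between crush and score lie debris clearance, axon regrowth, remyelination, reinnervation and muscle recovery, and ING5 is disrupted in all the cells involved throughout development. The tracks retain the overall outcome but lose the identity of the slow step. A pre-existing gait difference could offset the scores, but would hardly mimic a week's shift in recovery, and pre-injury tracks would reveal it.

The result would support the conclusion that homozygous Ing5 disruption delays functional recovery after sciatic nerve crush by about a week in C57BL/6J mice, most likely because normal ING5 function is needed for timely recovery. Agreement between two independent alleles makes that a strong causal finding. Attributing it specifically to slower axon growth, or to a particular cell type, would require nerve histology and conditional deletion.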